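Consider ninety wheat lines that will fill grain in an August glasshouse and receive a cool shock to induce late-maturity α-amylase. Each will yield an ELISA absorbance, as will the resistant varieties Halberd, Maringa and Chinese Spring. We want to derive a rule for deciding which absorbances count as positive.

Measure controls both shocked and unshocked in every run. A standard's shocked reading is B + S, its baseline plus its shock response. Adding a margin M gives the cutoff B + S + M, which assumes S is negligible. Yet summer shocks can increase expression, reorder lines and make these three standards positive, inflating the cutoff by S. Because laboratories obtain different results, estimate S locally as shocked minus unshocked. When it is clearly positive, try substituting shocked Hartog and Janz, requiring that they stay low while a susceptible control reads high.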